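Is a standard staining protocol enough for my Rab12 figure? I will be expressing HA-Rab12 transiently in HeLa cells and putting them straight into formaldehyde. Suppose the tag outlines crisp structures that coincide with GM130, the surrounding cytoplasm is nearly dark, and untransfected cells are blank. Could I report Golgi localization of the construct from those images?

An image of formaldehyde-fixed cells contains both the soluble and the membrane-attached copies of a protein, because the fixative retains both. With overexpressed HA-Rab12 in HeLa cells, the result can be an even glow, in all likelihood from unbound protein covering up the Golgi signal. That is when you would briefly treat unfixed cells with cold digitonin and wash before fixing. Experience differs among labs, which is why your own marker comparison should guide the choice.

In the case you describe, the cytoplasm is nearly dark and the GM130-positive structures are already sharp. There is no glow to remove. Extraction would restrict your picture to protein that survives washing and raise the question of whether the treatment had moved it, whereas your cells would be intact up to fixation.

Confirm that the pattern holds across fields and independent transfections, and use single-stained coverslips to exclude bleed-through. Then keep your standard protocol and report that the construct localizes to the Golgi under your conditions.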